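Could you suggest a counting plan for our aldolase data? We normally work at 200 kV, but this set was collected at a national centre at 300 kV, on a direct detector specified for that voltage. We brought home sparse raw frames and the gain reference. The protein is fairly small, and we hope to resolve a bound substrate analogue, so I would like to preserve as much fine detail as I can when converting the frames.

The natural first choice is to place each electron at its intensity-weighted centroid, and that is what I recommend for these frames.

I would reconsider if this camera had been run at 120–200 kV. Slower electrons more often leave broad patches with a faint tail, probably from backscattering, which draws the centroid off target. Patches of roughly five pixels or more are then better recorded as one count shared equally among their pixels. Your collection matched the camera's design voltage, so you could expect little from that extra work.

Apply the gain reference, threshold above the noise and group adjoining pixels. Calculate each group's position as Σ(intensity × position)/Σintensity and record a single count there, retaining sub-pixel precision. Avoid smearing all the events over their patches, since that sacrifices detail you need.

Next, assemble dose fractions and carry out motion correction, defocus estimation and refinement as you normally would. With a protein this small, spend your spare effort on selecting thin ice and getting accurate particle alignments.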